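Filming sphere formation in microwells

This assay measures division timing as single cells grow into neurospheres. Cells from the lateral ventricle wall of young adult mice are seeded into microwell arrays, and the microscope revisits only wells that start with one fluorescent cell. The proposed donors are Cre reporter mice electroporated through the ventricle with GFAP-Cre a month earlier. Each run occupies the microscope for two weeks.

Cells labeled by adult ventricular electroporation lie mostly in the ependymal layer and almost never found spheres, even with a GFAP promoter and eight weeks of waiting.

1. Use GFAP-CreERT2 reporter donors given tamoxifen, so that the fluorescent wells include sphere founders. Some will hold deeper astrocytes.

2. Require a preset final size and successful passage, because electroporated cells, although they yield occasional neurons in vivo, make only temporary clusters of 5-10 cells.

3. Check ordinary cultures from about three mice per route before filming, because evidence across protocols is thin.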